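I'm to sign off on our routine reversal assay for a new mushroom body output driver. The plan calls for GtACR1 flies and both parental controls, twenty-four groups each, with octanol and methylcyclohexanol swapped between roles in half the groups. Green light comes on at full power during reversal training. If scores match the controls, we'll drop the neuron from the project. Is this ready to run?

Innate odor bias is the first thing anyone would query, and swapping the odors balances it out.

What bothers me is that a permanent decision hangs on one extreme of an adjustable input. We're assuming that whatever a gentle intervention does, a harsh one does more of. Where parts act back on one another, the response may instead peak and fall away, and a measurement at the far end would miss the peak entirely.

Our extreme is full power, and our interacting parts are the mushroom body's loops. For some output neurons, a reversal phenotype visible in weak light is undetectable in the brightest. Nobody knows why or how often, so I can't tell whether ours is among them. If it is, we'd get matching scores and abandon a real contributor. Twenty-four groups would only make us more confident, since replication sharpens the estimate at the dose tested and tells us nothing about the others.

So it isn't ready, because a full-power null can't justify dropping the cell while lower doses remain untried. I'll rewrite it for 1, 5, 20 and 100 percent, with both parental controls at each level, identical pulse timing, and irradiance logged at the arena floor. We'll track walking speed too, as flies that can't move properly can't give valid choice scores. I want the difference from controls and its confidence interval at each level, corrected comparisons, and a genotype-by-dose interaction test. Any setting that works gets repeated in new flies, and if the effect holds only at 1 percent, the neuron stays in the project and we extend the series downward.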